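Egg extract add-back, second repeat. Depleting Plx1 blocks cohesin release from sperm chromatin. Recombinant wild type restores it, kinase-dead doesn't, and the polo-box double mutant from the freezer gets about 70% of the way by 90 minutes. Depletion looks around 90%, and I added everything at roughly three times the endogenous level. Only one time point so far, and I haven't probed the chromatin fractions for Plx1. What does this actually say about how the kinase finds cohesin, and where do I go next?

It shows that cohesin release needs Plx1 activity, but leaves open how the kinase finds cohesin. My guess is that docking speeds release and your conditions hide much of that effect. With threefold excess and one late sample, wild type could have finished at 30 minutes while a much slower mutant catches up.

Next, compare wild type and mutant at 0.3, 1 and 3 times endogenous, sampling at 15, 30, 60 and 90 minutes. Include mock depletion, buffer add-back and kinase-dead. Spin chromatin through a sucrose cushion and blot for cohesin, Plx1 and a histone, with a no-sperm control for pelleted aggregates. If you saved the earlier fractions, probe those now.

Also confirm which substitutions the freezer stock carries, and compare it with wild type in a phosphopeptide pulldown and a casein kinase assay. Residual binding could explain the rescue, while lost activity could explain the shortfall. If only the phosphate-contacting histidine and lysine are changed, it might fail the pulldown yet still dock, as the equivalent yeast Cdc5 mutant keeps much of its recruitment to cohesin. Plx1 may differ, so compare chromatin binding and rescue with a version that also has the binding cleft's conserved tryptophan changed to phenylalanine (W408F). The remaining endogenous Plx1 is insufficient alone, but add a depletion round if rescue persists at low doses.

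An equally active mutant that lags at endogenous levels and binds chromatin poorly would support recruitment by docking. Matching kinetics from a verified nonbinder with the cleft also disrupted would mean phosphopeptide docking is dispensable, which you could confirm with the kinase domain alone. Showing that cohesin itself is the dock would take a separate binding experiment.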